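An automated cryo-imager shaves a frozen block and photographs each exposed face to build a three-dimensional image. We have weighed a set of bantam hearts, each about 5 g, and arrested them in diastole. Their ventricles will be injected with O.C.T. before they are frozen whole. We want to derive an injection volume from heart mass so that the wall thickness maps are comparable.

Each image records a wall after freezing, when watery medium expands and tissue stiffens. This probably explains why even one stroke volume can rupture the right ventricle. The fill should therefore only outline the cavities.

Predicted stroke volume is 0.175 × M^1.05 mL for heart mass M in grams. Halving it gives 0.0875 × M^1.05, or 0.47 mL per ventricle here. An end-diastolic fill would be about triple that.

The half is a lightly tested working value, so freeze and section spare hearts first, lowering it if walls split.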